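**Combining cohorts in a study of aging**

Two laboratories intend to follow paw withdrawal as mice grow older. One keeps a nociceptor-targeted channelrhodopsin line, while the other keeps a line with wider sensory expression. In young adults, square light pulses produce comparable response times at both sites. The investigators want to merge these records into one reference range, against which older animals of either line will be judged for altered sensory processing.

All the baseline stimuli have an abrupt onset. Because this synchronizes sensory firing, the matching records may hide a large difference in how the lines process gradual input. A shared reference could then confuse genotype with age.

Before merging, test both lines on one mounted rig with pulses and ramps in counterbalanced order. Raise the light according to I(t) = Imax × t/T, where T is 15 s, and terminate it on withdrawal. A workable common Imax makes the earlier-responding line withdraw after approximately 1–2 s. Obtain seven or more ramps from every animal, allowing at least two minutes between trials.

Summarize each animal by its median and its coefficient of variation (SD/mean), and compare both between lines. The second measure matters because a line's normal inconsistency could later be mistaken for decline. Report nonresponses and censor them at the cutoff. If either measure differs after heating and lost illumination are excluded, keep separate references.

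Experience with ramps covers few lines, so separation must be checked for each pair.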